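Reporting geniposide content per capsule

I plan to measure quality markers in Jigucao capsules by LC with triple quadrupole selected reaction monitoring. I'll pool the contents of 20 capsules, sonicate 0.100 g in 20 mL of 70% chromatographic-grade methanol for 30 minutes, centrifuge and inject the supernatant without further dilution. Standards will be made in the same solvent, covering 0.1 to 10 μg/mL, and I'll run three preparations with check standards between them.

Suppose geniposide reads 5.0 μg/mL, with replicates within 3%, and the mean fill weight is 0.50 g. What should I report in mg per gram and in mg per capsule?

At 5.0 μg/mL, the 20 mL extract contains 100 μg of geniposide, drawn from 0.100 g of powder. The reading lies within the calibration range, and there is no further dilution to account for.

Solvent interference would need to supply about 0.25 μg/mL of apparent geniposide to inflate the result by 5%, which is two and a half times the lowest standard. Methanol itself is far too light to pass the precursor filter for a compound of mass 388, and an impurity would have to match the retention time, precursor and product ion. Trace contaminants in chromatographic-grade solvent, roughly at ng/mL levels, are very unlikely to do so. The standards also share the solvent, so any constant background would appear in the calibration intercept.

Neither extraction nor detection should run out of capacity. Geniposide dissolves at mg/mL levels, hundreds of times above this concentration or more, and 30 minutes of sonication at 200 mL per gram is ample for a polar glycoside in fine powder. The reading corresponds to about 13 μM, where electrospray response can begin to curve, but standards extending to twice that level would reveal this.

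Coeluting capsule material could alter ionisation without affecting the 3% agreement. An assumed 2 μL injection carries about 10 ng of geniposide and at most 10 μg of total extract, with only a small fraction eluting alongside it. A shift of roughly 10 to 20% is possible, and a spiked or tenfold-diluted extract would measure it during routine validation, but nothing given supports applying a correction.

The content to report is 100 μg divided by 0.100 g, or 1.0 mg/g of capsule contents. Multiplying by the 0.50 g mean fill gives 0.50 mg per capsule, stated as the mean of 20 pooled capsules by external calibration.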